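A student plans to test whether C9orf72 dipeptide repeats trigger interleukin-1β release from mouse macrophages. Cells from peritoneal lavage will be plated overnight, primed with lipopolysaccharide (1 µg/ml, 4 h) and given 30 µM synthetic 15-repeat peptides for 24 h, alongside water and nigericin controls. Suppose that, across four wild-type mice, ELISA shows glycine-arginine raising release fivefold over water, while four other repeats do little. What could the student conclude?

Consider what the macrophage goes through. It is washed out of the peritoneum, settles on plastic and has a night to recover. Four hours of lipopolysaccharide then load it with pro-interleukin-1β and raise its NLRP3, but it releases little until a second stimulus arrives. Its priming may wane over the next day, although the water-treated cells share that history. Meanwhile, strongly cationic glycine-arginine can bind its surface, enter it and stress its membranes, which is a plausible second stimulus.

Could that response be peculiar to peritoneal cells? Their origin and handling affect their sensitivity, but to create this result, isolation stress would have to act selectively with one peptide, since the water wells and four other repeats experienced it too. That would still be a response to the peptide. Uptake of cationic peptides and the machinery for releasing interleukin-1β are widely shared among macrophages, so I would expect marrow-derived cells to differ in magnitude while responding in the same direction.

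The cell's condition at 24 hours matters more for interpretation. At 30 µM, glycine-arginine may kill some cells, and leaked precursor can register in an ELISA. However, these assays generally favour the mature cytokine, so substantial leakage would be needed to explain the whole rise. Death also accompanies genuine inflammasome activation, so toxicity alone would not discredit the finding.

Provided nigericin worked, the student can conclude that synthetic glycine-arginine 15-mer promotes interleukin-1β release from primed mouse peritoneal macrophages, while the other repeats do little at this dose and length. The cell preparation gives no good reason to doubt that. To go further and claim NLRP3 activation, I would test inhibition with MCC950, blot the supernatant for the mature 17 kDa cytokine and measure lactate dehydrogenase release alongside.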